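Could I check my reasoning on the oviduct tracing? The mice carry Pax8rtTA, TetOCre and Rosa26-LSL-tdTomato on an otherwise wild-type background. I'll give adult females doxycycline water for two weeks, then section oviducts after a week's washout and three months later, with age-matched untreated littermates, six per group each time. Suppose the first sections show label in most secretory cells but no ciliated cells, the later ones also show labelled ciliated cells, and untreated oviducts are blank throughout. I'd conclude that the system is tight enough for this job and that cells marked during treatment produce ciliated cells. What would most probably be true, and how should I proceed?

How could a ciliated cell turn red without descending from a cell marked during treatment? I'll start with the doxycycline. It could activate Cre directly in any ciliated cells that express the driver. But those should already be red in the first sections. tdTomato is bright, and a week gives it time to accumulate. Their absence makes direct labelling unlikely.

Could the drug linger after withdrawal? Some might, briefly. But a fading residue would hardly mark ciliated cells that escaped two weeks of full dosing. Could Cre leak as the mice age? That is a real possibility with tetracycline systems. Here, though, the untreated littermates stay blank at both ages. Provided they carry all three alleles, they answer that concern.

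Where does the label go next? The recombined allele stays with the cell and its descendants. Could the protein pass to neighbours in secreted vesicles? I'd expect faint specks from that, rather than filled cells. It should also show early, when most secretory cells are already red.

Could sectioning mislead me? A red secretory cell can overlap a ciliated neighbour, but that error would affect both time points. Ciliated cells are also much commoner in the infundibulum and ampulla than in the isthmus. So the comparison needs to be between like regions, as usual.

Does the claim overreach? No. It says that marked cells produce ciliated cells. It doesn't say that every secretory cell can, or that division must come first.

I think it very likely that your reading would be right. The system would be tight enough, and the marked Pax8-expressing population would be giving rise to ciliated cells in the adult. Proceed as planned, and report the labelled fraction of ciliated cells per mouse.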